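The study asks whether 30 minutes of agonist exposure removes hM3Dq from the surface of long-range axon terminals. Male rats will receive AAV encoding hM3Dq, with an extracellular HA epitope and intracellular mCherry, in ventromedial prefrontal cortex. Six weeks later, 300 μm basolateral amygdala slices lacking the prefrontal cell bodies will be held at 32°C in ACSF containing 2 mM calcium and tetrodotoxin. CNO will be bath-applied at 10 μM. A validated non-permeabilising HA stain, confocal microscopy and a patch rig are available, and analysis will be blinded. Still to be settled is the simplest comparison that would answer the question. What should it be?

Removal from the surface predicts that less extracellular HA will be accessible for a given amount of receptor. The validated non-permeabilising stain measures that directly, while the intracellular mCherry tag reports receptor in either location. Internalised vesicles need not be resolved from the membrane of a small bouton, because antibody access makes the distinction. Patch recording would be less decisive, since a fading response could reflect desensitisation of receptors that remain on the surface.

The preparation could matter if it disabled the relevant machinery. However, receptor phosphorylation, arrestin binding and endocytosis are local processes that should continue for 30 minutes in severed axons at 32°C. Absence of the cell bodies usefully removes resupply from the soma. Tetrodotoxin blocks spiking without preventing agonist binding, and so limits indirect network effects. CNO activates hM3Dq directly in the bath, with no need for conversion to clozapine. Although 10 μM may touch some endogenous receptors, those actions are an unlikely route to substantial loss of the HA epitope, and the question does not require a mechanism.

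Measurement is the remaining consideration. Expression will vary among rats and axons, which pairing within animals and normalising to mCherry should handle. Appreciable loss of mCherry is unlikely over this interval, particularly as it tolerates endosomal acidity. Antibody penetration into a 300 μm slice does fall with depth, so sampling should use the same shallow band beneath the damaged face in both groups. Boutons should be selected as varicosities in the mCherry channel alone, since selection by HA would discard those that had lost the most receptor.

None of these considerations calls for another experimental arm, and confidence in the simple design is high. Matched slices from each rat will receive CNO or vehicle for 30 minutes, then be fixed and stained together without permeabilisation. The comparison will be the bouton HA-to-mCherry ratio, with the rat as the unit of analysis.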